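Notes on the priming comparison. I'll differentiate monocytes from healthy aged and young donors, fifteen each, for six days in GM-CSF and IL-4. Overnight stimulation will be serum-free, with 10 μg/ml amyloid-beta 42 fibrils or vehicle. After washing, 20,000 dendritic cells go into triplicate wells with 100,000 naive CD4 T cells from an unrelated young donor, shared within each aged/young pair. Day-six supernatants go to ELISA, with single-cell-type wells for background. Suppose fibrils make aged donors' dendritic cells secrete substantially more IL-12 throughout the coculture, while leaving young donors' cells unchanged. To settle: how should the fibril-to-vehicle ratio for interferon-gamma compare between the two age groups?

The T cells come from an unrelated donor, so they will be responding mainly to foreign HLA. Could that hide a response to amyloid-beta itself? Naive cells specific for the peptide would be far too rare to register here, but this comparison doesn't need them. Alloreactive cells, roughly a few percent of the pool, supply the responders, and the question is how fibril-treated dendritic cells polarise them. Each donor's fibril and vehicle wells have the same HLA mismatch, so the ratio largely cancels differences in allostimulation, and each aged/young pair shares its T cells.

IL-12 present throughout priming drives naive CD4 cells towards Th1 through STAT4 and T-bet, and six days is long enough for interferon-gamma to accumulate. The fibril-to-vehicle ratio should therefore be higher in the aged group: above one for aged donors and near one for young donors. I'll subtract background, average the triplicates and compare log ratios across the fifteen pairs. That result would mean fibrils increase the Th1-priming capacity of aged donors' dendritic cells.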